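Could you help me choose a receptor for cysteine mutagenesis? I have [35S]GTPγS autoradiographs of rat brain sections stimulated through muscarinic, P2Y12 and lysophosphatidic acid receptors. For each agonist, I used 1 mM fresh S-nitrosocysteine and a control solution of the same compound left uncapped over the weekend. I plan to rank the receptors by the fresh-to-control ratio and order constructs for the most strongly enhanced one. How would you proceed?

Hold the order until you know what the weekend solution does by itself. Decayed CysNO can suppress nearly all agonist-driven binding in sections. Dividing by that remnant could make even P2Y12 and lysophosphatidic acid responses, which fresh donor reduces, look enhanced alongside the muscarinic response, which really does rise. This behavior is only qualitatively described, for two days in light and air, so test your own preparation.

Run adjacent sections with no treatment, pH-matched vehicle, fresh donor and weekend solution, each with and without agonist. Add adenosine A1, which should be nearly indifferent to fresh donor. If the weekend solution knocks down all four receptors, discard your present ratios.

Rank instead by the basal-subtracted fresh response as a percentage of the basal-subtracted untreated response, using each treatment's own basal value.

Advance a receptor only if 1 mM dithiothreitol during labeling removes its change, fresh S-nitrosoglutathione reproduces it, and nitroprusside and 8-bromo-cGMP do not. That supports thiol modification, though it neither separates S-nitrosylation from S-thiolation nor places the modified cysteine on the receptor itself.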